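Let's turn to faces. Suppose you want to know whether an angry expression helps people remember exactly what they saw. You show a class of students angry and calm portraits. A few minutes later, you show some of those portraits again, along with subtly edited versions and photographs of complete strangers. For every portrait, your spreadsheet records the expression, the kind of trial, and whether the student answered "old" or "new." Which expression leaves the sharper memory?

You may be tempted to count the edited portraits called new. But imagine two students. One thinks, "I remember him, and his jaw was narrower." The other thinks, "I've never seen this man." They press the same button, and you have just credited both with a sharp memory. Asking for confidence won't rescue you, because both may be certain.

So run it with three carefully defined answers: "old" for the same portrait, "similar" for one resembling a studied portrait, and "new" for a stranger. Now our two students can part company.

Call the edits lures and the strangers foils. Within each student and expression, compute P(similar | lure) − P(similar | foil), then compare expressions within students. You need angry and calm foils, since one expression might simply invite more "similar" guesses.

Compute P(new | lure) − P(new | target) too, with exact repeats as targets, but don't read it as success. With emotional and neutral scenes, these two indices can give opposite rankings. Whether faces behave that way is less certain, so plot both and look. And remember that neither directly measures pattern separation in the brain.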